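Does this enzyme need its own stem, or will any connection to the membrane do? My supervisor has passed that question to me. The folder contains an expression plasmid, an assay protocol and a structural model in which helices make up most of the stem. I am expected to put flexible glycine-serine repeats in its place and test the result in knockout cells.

To show that the sequence is dispensable for activity, I need just one replacement that works fully, so I should give that outcome a fair chance. A minimal linker may be too cramped. Copying the residue count may overshoot, because helices are compact. Something about half that size could succeed where both fail, although no length is guaranteed.

My first order will therefore include all three sizes. I will assay them beside wild type, correct for enzyme abundance, and draw my conclusion from the top performer. Without a full rescue, I will explore nearby lengths first.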